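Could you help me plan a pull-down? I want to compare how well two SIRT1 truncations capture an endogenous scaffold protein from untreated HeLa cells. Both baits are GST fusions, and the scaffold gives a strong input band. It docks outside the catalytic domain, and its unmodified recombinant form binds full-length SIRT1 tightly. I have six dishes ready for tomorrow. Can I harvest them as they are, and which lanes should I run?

A pull-down band reflects how much prey is in a form the bait recognizes. For substrates, that often means the acylated form, which cells can deplete before harvest. Those experiments call for 10 mM nicotinamide in culture for 24 hours, alongside untreated dishes. Your scaffold binds tightly when unmodified, so that concern does not apply.

Harvest tomorrow as planned. Split one cold lysate among equimolar amounts of both truncations, full-length SIRT1 and GST alone. Bind overnight at 4°C, wash five times, and blot beside the input. Compare each truncation's recovery with that of the full-length bait.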